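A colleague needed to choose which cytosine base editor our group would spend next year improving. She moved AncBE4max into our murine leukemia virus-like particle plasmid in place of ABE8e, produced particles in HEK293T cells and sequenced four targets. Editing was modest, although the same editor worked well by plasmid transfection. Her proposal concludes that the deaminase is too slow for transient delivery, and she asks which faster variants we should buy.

That purchase rests on an untested assumption about loading. Gag and editor are translated as one protein, so native Gag codons can restrict an editor that expresses well alone. Fast ABE8e may conceal the shortage. She should recode only the fusion's Gag with human codons, preserving its amino acids, and produce both versions together. Then she should compare editor-to-p30 capsid ratios by ELISA and editing at matched doses. Cargo may roughly double, though the evidence is narrow. If editing rises with it, supply was limiting, and the deaminase deserves reassessment before replacement.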